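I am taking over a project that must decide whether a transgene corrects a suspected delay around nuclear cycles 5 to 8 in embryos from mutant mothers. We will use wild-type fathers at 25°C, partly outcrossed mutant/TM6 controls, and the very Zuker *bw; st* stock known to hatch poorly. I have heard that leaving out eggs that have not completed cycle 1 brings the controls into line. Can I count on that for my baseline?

Yes, for staging in this stock. The parent hatches about half its eggs and the heterozygotes over four-fifths, but excluding eggs that have not completed cycle 1 removes their staging difference and leaves a later delay detectable. It also discards earlier mutant effects and cannot tell me how much hatching loss the mutation causes. I will run both controls beside mutants with and without the transgene, filter all alike, and report both analyses and the fractions removed. I will claim rescue of the delay only if the transgene closes a lag behind both controls.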